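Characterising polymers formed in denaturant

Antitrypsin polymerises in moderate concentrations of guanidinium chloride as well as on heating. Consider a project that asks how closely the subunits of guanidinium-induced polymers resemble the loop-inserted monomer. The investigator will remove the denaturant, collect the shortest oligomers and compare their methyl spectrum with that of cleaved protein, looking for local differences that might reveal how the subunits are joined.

The customary reference is made with Glu-C, which avoids being trapped by the serpin, but its P5–P4 cut leaves a spectral signature of its own. Against small heat-induced polymers, this appears as two patches of shifted methyls at the foot of sheet A. Monomer opened at P1–P1′ by chymotrypsin matches those polymers almost peak for peak. Whether it is also the closer match for denaturant-induced material remains unsettled, so it serves here as a starting point whose fit must be examined.

Digest overnight at 37 °C with two moles of bovine chymotrypsin for every three of antitrypsin, allowing extra protein for the share captured as covalent complex. Add protease inhibitors, and isolate free cleaved monomer on an anion exchanger with a 0–1 M NaCl gradient in 20 mM Tris at pH 8.0. Acquire monomer and oligomer spectra at 328 K in a common, denaturant-free buffer.

A small heat-induced polymer sample provides a useful control, since it should coincide with a properly made reference. Once it does, measure the guanidinium oligomers against the chymotrypsin product and investigate the differences that remain.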